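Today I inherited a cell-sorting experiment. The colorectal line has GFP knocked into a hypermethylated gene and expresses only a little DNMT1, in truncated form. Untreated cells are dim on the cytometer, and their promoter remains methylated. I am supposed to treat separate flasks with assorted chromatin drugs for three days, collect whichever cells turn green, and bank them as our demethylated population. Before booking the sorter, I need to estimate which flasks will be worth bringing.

My first instinct is to bring only the DNMT1 inhibitor flasks, but that is reasoning from normal DNMT1. This remnant may keep the DNA methylated while failing to hold enough histone-modifying repressors there. If so, an EZH2, EED or class I HDAC inhibitor alone could increase expression some tenfold or more. Reading GFP does not alter that biology, although autofluorescence may compress the apparent increase.

Those flasks should come too, and their green cells may be every bit as methylated as the dim ones. I cannot label the bank by color.

I will first run 72-hour dose series, subtract the fluorescence of matched GFP-free cells, and divide treated by vehicle mean intensity within each line. If vehicle is too close to background, I will use qPCR. Parental cells should shift far less with histone-directed drugs, as should a UHRF1 hypomorph. With evidence from only one allele and background, I need this pilot before setting gates.

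Then I will bisulfite-sequence each sorted population beside vehicle cells. Only those that have lost methylation get banked as demethylated.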